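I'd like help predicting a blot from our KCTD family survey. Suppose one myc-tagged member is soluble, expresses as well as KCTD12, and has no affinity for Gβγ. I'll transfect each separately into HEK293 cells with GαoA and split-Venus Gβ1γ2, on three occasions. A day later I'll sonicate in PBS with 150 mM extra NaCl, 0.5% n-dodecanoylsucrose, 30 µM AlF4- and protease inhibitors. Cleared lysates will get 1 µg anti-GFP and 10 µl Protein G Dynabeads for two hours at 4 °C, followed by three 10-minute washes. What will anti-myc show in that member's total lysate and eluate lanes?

Let's follow the myc tag through the tubes. The protein is soluble and expressed as well as KCTD12, so it survives clearing and appears in the input. Anti-GFP captures Venus-tagged Gβγ, while AlF4- favours activated Gαo and leaves Gβγ available to partners. To reach the eluate, our KCTD needs something on those beads to hold it through the washes, and we've stipulated that Gβγ won't.

Could it stick to Venus, the antibody or the beads instead? Overexpressed oligomeric proteins can, particularly if they aggregate. But we have a soluble protein, roughly 300 mM salt, detergent, little antibody and only 10 µl of beads. Assuming we wash in the same buffer, three ten-minute washes will remove trapped lysate and weakly bound protein. A convincing band would need a fairly stable interaction, and nothing here suggests one. A Venus-only control would be useful for interpreting faint bands elsewhere in the survey, but this possibility doesn't change our prediction.

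Could it ride along with an endogenous KCTD that does bind Gβγ? Some family members form mixed oligomers, so that route exists. However, we transfect each member separately, so there is no overexpressed KCTD12 to act as a bridge. We'd need a compatible endogenous partner abundant enough to carry an appreciable share of the tagged protein, and a trace is the most we'd ordinarily expect.

So anti-myc should show a clear band at that member's expected size in total lysate, comparable to KCTD12, and a blank or nearly blank eluate lane on all three occasions. KCTD12 should appear in both lanes. Reprobing for the Venus-tagged subunits will confirm that the empty lane had equally good bait capture.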